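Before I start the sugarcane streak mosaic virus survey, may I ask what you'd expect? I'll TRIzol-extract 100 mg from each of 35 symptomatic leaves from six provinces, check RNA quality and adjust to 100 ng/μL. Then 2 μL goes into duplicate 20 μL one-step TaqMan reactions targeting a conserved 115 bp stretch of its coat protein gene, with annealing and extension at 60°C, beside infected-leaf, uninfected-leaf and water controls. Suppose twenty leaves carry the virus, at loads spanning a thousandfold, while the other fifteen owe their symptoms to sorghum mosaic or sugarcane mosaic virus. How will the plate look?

Each reaction gets 200 ng of total RNA, a comfortable input, and a virus causing mosaic symptoms is usually abundant in the leaf. A 115 bp target should amplify efficiently, at about 3.3 cycles per tenfold difference, so a thousandfold range of loads will spread the positives over about ten cycles. The absolute values depend on titre, but if the strongest came up around cycle 17, the weakest would be near 27, well within range.

Could the other fifteen light up because they carry related viruses? Sorghum mosaic and sugarcane mosaic viruses are potyviruses, while streak mosaic is a poacevirus. They share a family and cause similar symptoms, but their coat protein genes are very different from its gene at the nucleotide level. A false signal would need both primers to bind in the right orientation at 60°C and the probe to bind between them, which isn't a realistic prospect at that divergence. The same requirement keeps stray host products and primer dimers from giving a TaqMan signal. Choosing a stretch conserved within streak mosaic virus should also cover the isolates from your six provinces.

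So I'd expect twenty leaves, or forty wells, to give clean sigmoid curves spread over roughly ten Ct, with duplicates generally agreeing within about half a cycle. The thirty wells from the fifteen leaves with the other viruses should stay flat, with no Ct. The infected-leaf control will amplify, and the uninfected-leaf and water controls will stay at baseline, giving you 20 positives out of 35, or about 57%.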